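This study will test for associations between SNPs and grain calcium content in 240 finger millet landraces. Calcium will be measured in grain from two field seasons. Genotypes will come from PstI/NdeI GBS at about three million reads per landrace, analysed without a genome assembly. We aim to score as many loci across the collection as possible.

Because cstacks silently drops shared tags in some finger millet libraries of this digest and depth, we will merge loci with ustacks. Each landrace's consensus sequences will be labelled by sample, pooled into an artificial FASTQ file and clustered with -m 1. The mismatch allowance will start at one and be tuned to keep subgenome copies apart. Tags present in at least half the landraces will then undergo all-against-all blastn. Since near-duplicate tags conceal SNPs, we will align reads to just one representative of each group sharing 98% identity or more.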